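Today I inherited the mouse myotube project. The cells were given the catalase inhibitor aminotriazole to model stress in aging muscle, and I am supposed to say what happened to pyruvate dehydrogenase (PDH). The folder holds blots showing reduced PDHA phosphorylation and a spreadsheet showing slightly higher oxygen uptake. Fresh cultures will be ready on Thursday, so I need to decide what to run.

Blocking catalase lets peroxide build up, so I actually expect less activity. Reversible oxidation at three DLAT cysteines can hold PDH down despite lost phosphate, and glutamine could explain the oxygen uptake. Neither file answers the question. On Thursday I'll prepare treated and control mitochondria with phosphatase inhibitors and compare PDH rates per unit protein. I must leave out DTT, or I could reverse the very inhibition I'm seeking. I'll also rerun respiration with and without a glutaminase blocker. The evidence is mixed and mostly from human lines, so my myotubes need their own test.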